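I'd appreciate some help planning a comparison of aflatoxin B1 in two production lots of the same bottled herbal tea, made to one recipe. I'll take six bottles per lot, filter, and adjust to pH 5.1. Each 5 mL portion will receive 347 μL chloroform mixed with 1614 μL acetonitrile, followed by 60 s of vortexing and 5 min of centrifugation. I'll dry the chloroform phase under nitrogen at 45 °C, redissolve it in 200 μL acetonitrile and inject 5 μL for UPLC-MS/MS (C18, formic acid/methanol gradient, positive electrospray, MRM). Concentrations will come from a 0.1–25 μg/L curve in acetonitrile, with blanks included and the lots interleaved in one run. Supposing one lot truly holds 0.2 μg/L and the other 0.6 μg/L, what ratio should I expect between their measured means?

In this extraction, acetonitrile disperses the chloroform into fine droplets, and aflatoxin B1 partitions into them before centrifugation collects the organic phase. At trace concentrations, the fraction extracted is independent of how much toxin is present. Taking 5 mL down to 200 μL gives at most a 25-fold enrichment, so your lots would yield up to 5 and 15 μg/L in the vial. Both sit comfortably within your curve, even with substantial losses.

Standards in pure acetonitrile don't account for incomplete recovery or for ion suppression by co-extracted tea components, so the absolute concentrations may be biased, probably low. To distort the ratio, however, those effects would have to differ between lots. Here you have the same recipe, adjusted to the same pH and extracted identically, so both should be scaled by nearly the same factor. Interleaving also spreads any instrument drift across both lots. If, for illustration, recovery and suppression together left 70% of the signal, you would calculate 0.14 and 0.42 μg/L in the tea, and the ratio would be unchanged.

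**Expect a ratio of about 3 to 1**, with the 0.6 μg/L lot higher and some ordinary scatter from bottles and extractions. Your design is suitable for that comparison. Divide the vial concentrations by 25 to express them per litre of tea, and describe those values as uncorrected for recovery and matrix effects.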